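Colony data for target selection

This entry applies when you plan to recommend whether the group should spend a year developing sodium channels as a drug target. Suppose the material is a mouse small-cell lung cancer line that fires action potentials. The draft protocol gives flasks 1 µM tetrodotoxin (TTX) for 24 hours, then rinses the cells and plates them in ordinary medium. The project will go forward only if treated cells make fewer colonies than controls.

Keep TTX on the cells for the whole growth period, and base the recommendation on those plates.

1. Seed equal numbers of viable, untreated cells, and add 1 µM TTX or vehicle the next day. Both groups then start from the same population.
2. Grow them for 10 days, including the drug in any fresh medium. This matters most, because TTX is reversible and rinsed cells report the aftermath of inhibition. Continuous block suppresses colonies in excitable mouse small-cell lung cancer cells, whereas a day of block followed by washout can increase them. The draft could therefore make you discard a good target.
3. Count colonies at the end. Do not substitute a three-day viability reading, which misses the suppression.
4. Treat a non-excitable line in parallel. It should not respond, so a loss of its colonies would point to an effect unrelated to firing.
5. Report any rinsed group separately, since it tests withdrawal.

Advance the target if sustained block reduces colonies in the excitable line and spares the non-excitable one.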